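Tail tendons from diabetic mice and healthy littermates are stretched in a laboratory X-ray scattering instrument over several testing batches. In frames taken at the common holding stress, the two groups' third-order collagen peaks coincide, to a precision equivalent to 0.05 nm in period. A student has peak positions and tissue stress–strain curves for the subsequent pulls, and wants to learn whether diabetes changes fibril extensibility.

1. Is there a reason to avoid the usual comparison of fibril strains here?

No, there is not. Trouble arises when glycation shifts the starting period by an appreciable part of the roughly 2–2.5 nm that healthy fibrils extend before yield. Strain then mixes a different start with a different finish. Coincident peaks at the holding stress show that these groups start at effectively the same period.

2. How should the student calculate and compare extensibility?

She should convert each third-order position q to a period using D = 6π/q, then calculate (D − D₀)/D₀, with D₀ taken from that tendon's holding frame. She reads this strain at tissue yield, using a 0.2% offset throughout and confirming that the peak is still single. The group comparison should account for batch and treat the mouse as the independent unit.

3. What would a lower yield strain in the diabetic group mean?

Provided the confidence interval supports a difference, it would have its ordinary meaning. Those fibrils extend less, and reach a shorter period, by the time the tendon yields.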